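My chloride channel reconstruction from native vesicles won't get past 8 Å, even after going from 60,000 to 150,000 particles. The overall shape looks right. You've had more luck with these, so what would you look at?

I'd suspect alignment first, since more particles rarely help when the bilayer dominates the signal.

1. If 2D classes show strong membrane but blurry protein, subtract or downweight the bilayer. Then try non-uniform and local refinement with a soft protein mask, starting near 12 Å.
2. Many picks may be empty membrane or other proteins. Run repeated heterogeneous refinement with decoy classes, then classify without alignment in C1. If a random half also reaches 8 Å, numbers aren't limiting.
3. A streaky map suggests missing views, so pick top views separately.
4. Affinity eluate frozen directly can give poor contrast, probably from small contaminants. If that's your prep, run it over Superose 6, freeze the concentrated void peak, and compare 2D classes.

Before any of that, check that binning hasn't put Nyquist near 8 Å, and discard thick ice and CTF fits worse than 5 Å. If little protein protrudes from the membrane, add a rigid Fab or move to nanodiscs.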